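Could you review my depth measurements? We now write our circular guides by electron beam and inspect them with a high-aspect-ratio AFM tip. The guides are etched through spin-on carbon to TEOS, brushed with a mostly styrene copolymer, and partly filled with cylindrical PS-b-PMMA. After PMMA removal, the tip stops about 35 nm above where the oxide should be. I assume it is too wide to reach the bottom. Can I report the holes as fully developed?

Reporting them as fully developed could dismiss a real polymer floor as a tip artifact. AFM alone cannot easily separate the two, and your stack can leave a PS plug tens of nanometers thick.

The brush may make the carbon favor PS while the TEOS still favors PMMA. PMMA then spreads across the bottom without joining the central cylinder, and the PS bonded to it lies between them.

Start with cross-sectional TEM through the center of several developed holes, measuring from each cavity bottom to the oxide. Evidence for the plug's size comes from a narrow range of conditions, so your guides need their own measurement.

Alongside that, anneal a lamellar PS-b-PMMA film of 1.25 periods on flat carbon and TEOS, each with and without brush. Bare oxide shows how PMMA wetting looks under your anneal, normally as holes. Holes on brushed TEOS together with islands on brushed carbon support this explanation.

If you find a plug, report its thickness. Clear it with directional oxygen plasma for that thickness divided by the in-hole rate, plus overetch, after checking that the mask can withstand it.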